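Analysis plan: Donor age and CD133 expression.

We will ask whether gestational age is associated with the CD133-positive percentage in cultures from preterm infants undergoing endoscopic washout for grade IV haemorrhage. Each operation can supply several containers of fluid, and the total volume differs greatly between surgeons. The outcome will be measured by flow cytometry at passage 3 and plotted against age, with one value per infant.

Each infant's value will come solely from a culture of the first bloody cerebrospinal fluid, collected before irrigation and processed alone. Mixed or undocumented samples will be excluded from the primary analysis. Using all available fluid would seem more representative, but lavage cultures can be expected to show under half the CD133-positive percentage. Differences in rinsing could then mimic or hide an age effect. Because support for this expectation is limited, retained lavage will be grown apart, and we will report each infant's first-draw value minus their lavage value.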